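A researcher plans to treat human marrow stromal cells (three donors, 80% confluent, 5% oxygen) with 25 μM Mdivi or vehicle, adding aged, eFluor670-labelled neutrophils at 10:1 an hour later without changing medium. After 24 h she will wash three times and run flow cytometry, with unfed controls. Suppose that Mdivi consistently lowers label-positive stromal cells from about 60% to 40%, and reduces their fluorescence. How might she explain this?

The percentage of labelled stromal cells reflects how many have acquired neutrophil material, and their fluorescence reflects roughly how much each holds. Both fall with Mdivi, which is used to inhibit Drp1-dependent mitochondrial fission, a process that can support successive rounds of engulfment.

Could the drug simply be killing the stromal cells? Exposure to 25 μM for about a day is within the range that cultured stromal cells generally tolerate. Dead cells also tend to detach, so most would be washed away or excluded by routine gating, and the percentage is calculated among those remaining. To explain this drop, roughly a third of the analysed cells would have to be dead, or over half of the engulfing cells selectively lost. Neither is likely, and either would be evident from ordinary viability staining and cell recovery.

She can reasonably say that Mdivi reduces neutrophil uptake, with about a third fewer stromal cells participating and less material per cell. This is consistent with a role for mitochondrial fission, although one inhibitor does not prove that mechanism.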